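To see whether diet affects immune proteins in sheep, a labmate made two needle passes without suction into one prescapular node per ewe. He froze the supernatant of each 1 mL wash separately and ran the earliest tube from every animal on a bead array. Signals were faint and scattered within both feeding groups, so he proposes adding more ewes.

These readings come from microliters of node material washed into a milliliter, so a meager collection gives faint, erratic signals. Before adding ewes, he should run the second pass's first wash, unpooled and even if pink, because it may recover more protein more consistently. To check carryover, he should fill an identical needle with each ewe's blood and wash it likewise. Support for this choice is slim and comes from humans, so he should compare both passes on abundance, agreement between ewes, and proteins undetected in the blood control.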